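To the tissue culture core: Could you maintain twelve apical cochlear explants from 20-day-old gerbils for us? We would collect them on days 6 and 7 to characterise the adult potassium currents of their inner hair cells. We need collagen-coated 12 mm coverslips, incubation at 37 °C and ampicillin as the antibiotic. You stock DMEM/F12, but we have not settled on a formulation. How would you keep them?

Reply: We can, but you are asking for two things, that the cells live and that they remain adult. Conditions that achieve the first can fail at the second when maturity relies on a stimulus that the body supplies and the dish doesn't.

Inner hair cells rely on a standing depolarising current through their transducer channels. Our stock medium contains about 1.1 mM calcium, enough to shut most of them. We would hand you patchable cells, and you would describe a partly immature set of currents as the adult one.

Specifically, expect survival for at least eight days, with the fast BK current gone by about day 5 and the immature rectifier I_K1 growing to around 100 pA by day 8. Those figures are approximate, as the evidence is limited.

We suggest 100–150 µl per coverslip of DMEM/F12 with 10 mM HEPES, 2% serum and ampicillin, plus roughly 2.2 mM HEDTA. We will check that free calcium is near 40 µM, which resembles endolymph, opens more transducer channels and helps retain BK current. Please also record freshly dissected cells to see how much is retained, measuring near −25 mV, 0.7–1 ms after a step from −84 mV.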